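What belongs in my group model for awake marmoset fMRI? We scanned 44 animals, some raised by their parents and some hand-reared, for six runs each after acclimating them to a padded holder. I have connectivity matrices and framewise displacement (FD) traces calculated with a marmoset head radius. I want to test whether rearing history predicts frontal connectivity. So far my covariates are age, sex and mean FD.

Replace mean FD with several motion components. Rearing could affect whether an animal wriggles steadily or struggles in bursts. An average can hide that difference while its artifacts enter your connectivity estimates.

Build a table with one row per animal and twelve columns, each averaged over runs. Seven hold FD's mean, median, standard deviation, skewness, log maximum, gamma shape and log gamma scale. Three hold the Hurst indices from MATLAB's wfbmesti. Two come from maximal overlap wavelets: the proportion of variance within 0.01–0.08 Hz, and the log ratio of fast (above 0.08 Hz) to very slow (0.005–0.01 Hz) variance.

Standardize the columns, extract principal components, and test rearing against both columns and scores. Start with five scores as covariates. Crucially, check that they worked: remove them from connectivity by regression, then run partial least squares between your table and the residuals. If it beats permuted data, add a component and repeat.

Report rearing effects under both adjustments. This recipe comes from human scans, so inspect split-half loadings, and remember that 44 animals may not reveal weak leftover effects.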